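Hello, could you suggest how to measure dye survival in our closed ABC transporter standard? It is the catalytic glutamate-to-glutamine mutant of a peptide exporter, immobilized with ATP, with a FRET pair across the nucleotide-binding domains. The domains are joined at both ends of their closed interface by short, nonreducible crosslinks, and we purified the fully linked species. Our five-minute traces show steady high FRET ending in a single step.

Fit the survival times directly. The mutation alone can allow reopening as fast as in wild type, which would masquerade as early bleaching. Your crosslinks hold the domains together covalently, so that concern does not apply.

Use your experimental buffer, laser power and frame time. Time each molecule until either dye is irreversibly lost, censoring those still fluorescent when the movie ends. Divide the number of losses by the total observed high-FRET time to obtain k_bleach. Its reciprocal is the pair's lifetime in the closed state. No additional trap is needed.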